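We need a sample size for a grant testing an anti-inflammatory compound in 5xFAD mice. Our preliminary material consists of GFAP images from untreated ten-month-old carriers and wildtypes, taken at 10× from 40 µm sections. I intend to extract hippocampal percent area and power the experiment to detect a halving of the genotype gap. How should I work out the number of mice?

Measure clustered as well as total GFAP coverage, by subregion, before calculating any sample size. Staining lost away from plaques can cancel or exceed the gain around them. Your gap could then be tiny or negative, and a compound that shrinks clusters could appear to widen it.

Use one threshold throughout, then apply Analyze Particles to the resulting masks at 1400–Infinity µm², leaving circularity open and skipping watershed and hole filling. Verify that clusters remain and most individual astrocytes disappear, then fix the cutoff. For each mouse, express pooled unfiltered and filtered areas as percentages of pooled region area in the whole hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare.

Results differ among laboratories, and your totals may well be elevated, as most are. Check the overlays, adjacent settings and an amyloid co-stain.

If the response is focal, power on clustered coverage in a prespecified region, while still reporting both measures. For 80% power at two-sided 5% significance, allow roughly 16 × (SD/Δ)² mice per arm, where SD is the carriers' standard deviation and Δ is half the gap. Increase this for litter effects and multiple comparisons.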